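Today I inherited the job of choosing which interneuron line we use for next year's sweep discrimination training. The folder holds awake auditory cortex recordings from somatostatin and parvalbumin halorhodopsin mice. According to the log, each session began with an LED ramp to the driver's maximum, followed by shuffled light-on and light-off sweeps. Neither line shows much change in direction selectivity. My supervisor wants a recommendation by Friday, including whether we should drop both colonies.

The ramp came before every sweep, which means even my control trials follow maximum illumination. Removing too much inhibition can wipe out sensory responses and leave lasting bursts. If the recurrent activity that somatostatin cells normally restrain was already disrupted, suppressing them might do little, however well we shuffled.

I cannot infer that from the dial, because bright light may silence only modestly. Nobody has established a threshold, and experience varies among labs. I need to compare light-off firing, bursting, and sound responses from before the ramp with those just after it and at the close. If nothing was saved beforehand, these nulls cannot settle our choice.

I will recommend keeping both colonies while we repeat in unexposed mice. I'll take reference recordings first, then raise brief pulses from dim, without sound, until spontaneous firing first clearly climbs. I'll hold that setting, looking for a 25–100% rise matched between lines, and repeat the reference recordings after calibration and at the end. Only sessions that retain their original state should guide the training project.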